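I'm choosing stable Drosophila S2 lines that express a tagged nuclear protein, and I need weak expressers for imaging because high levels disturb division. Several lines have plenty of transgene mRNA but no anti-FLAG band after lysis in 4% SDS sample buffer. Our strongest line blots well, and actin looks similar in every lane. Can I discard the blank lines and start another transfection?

Keep them for now, because they could be the weak expressers you want. Even strong SDS can recover too little target to show a band, and actin won't warn you.

Harvest two equal pellets from each growing line, your strongest line and untransfected cells, washing twice in cold PBS. Resuspend one in your usual buffer and its partner in the same formulation containing 300 mM NaCl. Allow about 50 µL per million cells, and sonicate and heat all tubes alike. Blot each pair together at equal cell equivalents, then quantify whole bands relative to actin without saturating them.

Look for a repeatable new band of the right size that is missing from untransfected cells and falls after RNAi. If salt reveals or strengthens it, rank all lines again using salted buffer. If nothing changes, stay with your original buffer and score blank lines as undetectable by these preparations.

Salt helps with RGC-32 in human B cells, but that qualitative evidence cannot predict a gain for your fly protein.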